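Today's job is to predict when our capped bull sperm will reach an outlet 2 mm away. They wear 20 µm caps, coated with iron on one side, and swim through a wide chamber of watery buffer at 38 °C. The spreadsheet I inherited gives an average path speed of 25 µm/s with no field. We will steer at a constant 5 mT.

Simple division gives 80 seconds, but that assumes the tail ignores how the head is held. The field restrains yaw and probably reshapes the stroke, carrying the cell farther per beat at unchanged frequency. I will start from 1.6 × 25 = 40 µm/s, or about 50 seconds on a straight course. Going to 10 mT should add little. Since the factor rests on sparse evidence, I will follow individual swimmers with the field off, on and off again, then base the final time on their guided progress toward the outlet.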